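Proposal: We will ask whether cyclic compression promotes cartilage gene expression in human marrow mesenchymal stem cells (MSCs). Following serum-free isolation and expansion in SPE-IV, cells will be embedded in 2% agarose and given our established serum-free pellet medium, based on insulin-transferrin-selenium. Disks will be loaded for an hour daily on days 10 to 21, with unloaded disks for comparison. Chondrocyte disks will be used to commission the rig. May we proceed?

Review: The gel is introduced simply to transmit force, yet it also separates cells whose medium was chosen for life in an aggregate. Such a change can leave a minimal medium unable to sustain them, possibly because adhesion was doing part of the work.

With these MSCs in agarose, survival can fail by day 10, just as your loading begins. Both groups could already be badly depleted, and you might report that compression has no benefit. Commissioning will not reveal the trouble, because chondrocytes stay alive in that gel and medium.

Revise the medium before proceeding. Carry 5% SPE-IV through the whole induction in loaded and unloaded disks alike, as this preserves MSC viability and leaves differentiation possible. Renew it daily for three days and every two to four days thereafter. The size of the benefit is not well documented, so add spare MSC disks with and without the supplement, and examine them intact by live/dead staining on day 10, before starting the rig.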